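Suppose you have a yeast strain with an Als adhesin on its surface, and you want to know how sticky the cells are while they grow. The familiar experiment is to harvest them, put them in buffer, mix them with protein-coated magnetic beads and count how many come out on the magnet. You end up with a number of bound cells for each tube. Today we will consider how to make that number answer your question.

The most important decision comes before the beads go in: leave out the harvest. Force is thought to expose amyloid-forming segments in Als proteins, gathering them into patches that grip strongly. With Als5p, a single round of pelleting and gentle resuspension can add about two-thirds to initial binding. Those cells still get stickier when vortexed, so a response to vortexing does not prove that they started at baseline.

Instead, grow the yeast in a medium you can also assay in, such as synthetic medium buffered to pH 5.5 with 50 mM MES. Check density on a separate portion and throw that portion away. Dilute gently with the same medium if necessary. Swirl only until the cells are suspended, and slowly pipette one milliliter into each tube.

Now add one bead for every ten cells. Shake at 170 rpm for no more than ten minutes, keeping speed and time constant, because the assay itself activates cells within about a quarter of an hour. Collect the beads on a magnet, wash them gently once, and leave them in 1 M sodium hydroxide for twenty minutes. Take out the beads, read OD600, and use your own calibration to get cell number. That number includes cells stuck to other cells.

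To check your handling, prepare untouched cells, spun and resuspended cells, and spun cells also vortexed for one minute at 2,500 rpm. Keep the medium identical, and run triplicates from at least two cultures. Untouched is your baseline. Spun divided by untouched gives the pelleting artifact, and vortexed divided by untouched gives total inducibility. Empty-vector cells and an amyloid-impaired mutant should not activate, while 1 micromolar thioflavin T should stain activated cells more brightly.

The evidence on pelleting is narrow, and neither slower spins nor resting is an established remedy. If you must change buffers, first show that the same transfer in the culture's own medium reproduces untouched binding.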